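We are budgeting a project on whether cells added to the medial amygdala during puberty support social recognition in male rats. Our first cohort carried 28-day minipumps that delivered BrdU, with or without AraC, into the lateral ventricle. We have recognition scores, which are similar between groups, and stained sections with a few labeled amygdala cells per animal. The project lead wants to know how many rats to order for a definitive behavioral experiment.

Hold the main order until a pilot with injected BrdU shows that AraC reduces new cells in the medial amygdala. Ventricular BrdU and AraC act mainly on progenitors near the ventricles, even over four weeks, probably because they are cleared before traveling far. If both groups keep their new amygdala cells, no sample size will reveal what those cells do.

1. Set aside the current behavioral effect size. The sparse labeling cannot show that any cells were lost, so the similar scores say nothing about their role.
2. Fill the pilot pumps with AraC or vehicle alone, and inject both groups with BrdU intraperitoneally. This makes labeling independent of the pump's reach.
3. Inject once daily throughout treatment. General practice suggests 50–200 mg/kg, but no dose is established for this purpose, so use the lowest that gives reliable counts without impairing growth. Treat counts as relative, because injections catch only some divisions.
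4. Count the medial amygdala and the anteroventral periventricular nucleus. The second region shows whether the pump delivered active drug.
5. Calculate knockdown in each as 1 − (mean AraC count ÷ mean vehicle count). Expect that the amygdala value may be near zero, since better labeling does nothing to carry AraC farther.
6. Let the pattern decide the order. If both regions show knockdown, size the behavioral experiment from the score variability and the smallest difference worth detecting. If neither does, check delivery and dose. If only the periventricular region does, budget for local infusion and its own validation, or choose another target.

The evidence for limited reach is qualitative and supplies no distance cutoff, which is why we measure it in our own animals. Remember also that ventricular AraC affects several regions together, so a behavioral change alone would not identify the one responsible.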